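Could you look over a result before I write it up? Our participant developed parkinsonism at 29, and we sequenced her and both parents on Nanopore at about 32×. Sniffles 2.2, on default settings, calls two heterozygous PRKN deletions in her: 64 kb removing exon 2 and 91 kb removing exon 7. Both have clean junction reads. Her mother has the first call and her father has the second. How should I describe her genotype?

Assign each deletion to its parent: exon 2 is maternal and exon 7 is paternal, which places them in trans. Report her as compound heterozygous, taking the breakpoints from the junction reads.

The genotype would be undetermined if you had only one call. Default Sniffles can report one deletion while its coverage filter discards a larger one on the opposite chromosome, and that possibility calls for a depth plot and a permissive rerun. Here, both alleles already have a supported, inherited exon deletion. No second allele remains to be explained, so go ahead with the write-up.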